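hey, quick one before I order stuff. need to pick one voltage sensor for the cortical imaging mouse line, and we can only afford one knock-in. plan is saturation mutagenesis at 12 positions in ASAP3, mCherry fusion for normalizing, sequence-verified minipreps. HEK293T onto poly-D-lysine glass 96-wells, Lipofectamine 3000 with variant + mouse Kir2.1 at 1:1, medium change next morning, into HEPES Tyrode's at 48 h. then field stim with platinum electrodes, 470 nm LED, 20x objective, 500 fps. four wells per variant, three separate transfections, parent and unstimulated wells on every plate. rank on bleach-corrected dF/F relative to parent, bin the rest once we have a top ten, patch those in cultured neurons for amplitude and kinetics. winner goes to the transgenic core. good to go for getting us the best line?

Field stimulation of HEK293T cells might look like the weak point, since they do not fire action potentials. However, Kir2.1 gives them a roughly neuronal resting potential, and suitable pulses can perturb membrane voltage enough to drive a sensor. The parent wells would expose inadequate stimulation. The remaining question is whether a ranking made beside abundant Kir2.1 carries over to cortex. First principles give little reason for doubt, but a small body of experimental evidence on ASAP indicators suggests that Kir2.1 suppresses the sensor itself. Equal DNA masses cost ASAP3 about half its response, and point mutants lose very different amounts.

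Run unchanged, the screen would probably look successful. A variant that merely escapes most of the suppression could score about 1.7 times parent in every transfection and pass for a better sensor. When its advantage faded in neurons, you would likely blame trafficking or cell type, while better variants that remained suppressed had already been discarded.

Order chicken Kir2.2 instead, since it interferes far less, and titrate its DNA against resting potential. Before screening, clamp ASAP3 and about five variants from −120 to +80 mV with and without it. Proceed if losses stay near 10% or below, midpoint shifts are small and rankings hold.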